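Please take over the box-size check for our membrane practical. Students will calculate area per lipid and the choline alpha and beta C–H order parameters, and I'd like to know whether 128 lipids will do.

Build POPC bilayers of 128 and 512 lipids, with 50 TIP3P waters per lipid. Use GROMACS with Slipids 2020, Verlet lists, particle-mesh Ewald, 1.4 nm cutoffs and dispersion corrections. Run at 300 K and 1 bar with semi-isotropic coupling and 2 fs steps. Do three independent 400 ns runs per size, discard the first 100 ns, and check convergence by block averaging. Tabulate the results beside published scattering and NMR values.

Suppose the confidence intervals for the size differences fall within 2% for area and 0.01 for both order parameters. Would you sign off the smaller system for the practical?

The relevant question is whether periodic boundaries disturb these particular observables. A 128-lipid POPC bilayer has 64 lipids per leaflet, giving a box roughly 6.4 nm wide. That comfortably exceeds twice the 1.4 nm cutoff. Fifty waters per lipid provide full hydration, and 300 K is well above the melting transition, so neither crowding between periodic bilayers nor a nearby phase change should amplify size effects.

A small box does suppress long undulations. The larger bilayer can ripple more, slightly reducing its projected area and tilting local normals away from the box axis. However, the proposed comparison measures exactly those consequences. Lateral diffusion and bending fluctuations would be more troublesome at this size, but the students are calculating neither.

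Slow headgroup sampling could conceal a difference, although choline torsions generally rearrange much faster than the 300 ns retained from each run. Block averaging and independent runs should expose remaining drift. Requiring the whole confidence interval to fall within the tolerance also means that noisy results would tend to fail the test.

The choline order parameters are small, roughly a few hundredths in magnitude, so 0.01 is an appreciable fraction of their values. It is nevertheless a reasonable absolute tolerance for a teaching comparison with NMR. Both sizes could also share a force-field error, but the settings suit Slipids, and the experimental table would reveal any substantial mismatch. Such a mismatch would give no reason to prefer the larger box.

If the intervals fall within the stated limits, sign off the 128-lipid system and proceed as planned. The risk that box size materially distorts these three quantities is low, and confidence in their use for the practical is high.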